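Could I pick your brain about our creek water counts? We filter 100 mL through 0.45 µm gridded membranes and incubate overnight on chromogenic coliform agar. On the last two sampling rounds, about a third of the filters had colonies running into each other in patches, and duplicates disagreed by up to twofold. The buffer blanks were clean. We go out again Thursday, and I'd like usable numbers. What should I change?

Filter less water, and spread it more evenly. Most likely 100 mL is overloading the membranes, with sediment and clumps concentrating cells into patches. On Thursday, run 100, 10 and 1 mL from each site, duplicating at least the two smaller volumes, and add a 0.1 mL equivalent from a dilution if it has rained. Put 20 to 30 mL of sterile buffer in the funnel before adding small volumes, with the vacuum off. Shake the bottle hard about 25 times before every aliquot, since settling alone can spoil duplicates, and rinse the funnel walls twice afterward.

The next suspect is surface water, which lets colonies run together even at modest counts. Dry the plates until no droplets remain, let the membrane drain completely, roll it onto the agar without trapping bubbles, and incubate upside down. Clean blanks argue against contamination, but can't reveal either problem.

Your old plates or photos should tell these apart. Crowding everywhere, or growth around silt, points to loading, while smears on otherwise sparse filters point to moisture. If the patches recur with one funnel, clean its support and check that it sits level, because a partly blocked support channels the flow.

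Count filters within your method's range, commonly 20 to 80 target colonies and no more than about 200 in total. Multiply the count by 100 and divide by the milliliters filtered to get CFU per 100 mL. Twofold differences can be chance at around ten colonies, but rarely at fifty. Report merged filters as confluent rather than guessing, including those from the last two rounds.

Collect at least 500 mL per site, leaving headspace for shaking, keep it on ice, and filter within about six hours. If you can, try the volume series on one sample before Thursday. Should the water prove too silty even at small volumes, a most probable number method such as Colilert with Quanti-Tray handles particles better.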